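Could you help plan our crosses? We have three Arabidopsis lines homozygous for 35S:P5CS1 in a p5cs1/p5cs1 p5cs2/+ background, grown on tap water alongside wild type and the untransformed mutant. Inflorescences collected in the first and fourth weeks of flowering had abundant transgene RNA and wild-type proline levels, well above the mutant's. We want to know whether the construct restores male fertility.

Keep your current watering and start crossing. In some 35S-driven P5CS lines, expression collapses around flowering and proline sinks to the mutant level, making a failed rescue meaningless. Twice-weekly watering with 100 mM NaCl can restore floral proline in such plants. Yours retain both transcript and proline well into flowering, so salt would only add stress.

1. Count aberrant grains in each line and both controls, using coded slides. Expect nearly half to be abnormal in the untransformed mutant and almost none after full rescue.
2. Emasculate wild-type flowers and pollinate them with each line and the untransformed mutant, within the flowering period you sampled.
3. Genotype the offspring for p5cs2. Transmission stays near zero without rescue and approaches half with complete rescue.
4. If material allows, assay stage 9–10 anthers and pollen separately, because proline in an inflorescence need not reach its grains.

A pollen-specific construct makes a useful positive control. If your lines fail to rescue, try a tapetum driver before concluding that no neighboring tissue can supply the pollen.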